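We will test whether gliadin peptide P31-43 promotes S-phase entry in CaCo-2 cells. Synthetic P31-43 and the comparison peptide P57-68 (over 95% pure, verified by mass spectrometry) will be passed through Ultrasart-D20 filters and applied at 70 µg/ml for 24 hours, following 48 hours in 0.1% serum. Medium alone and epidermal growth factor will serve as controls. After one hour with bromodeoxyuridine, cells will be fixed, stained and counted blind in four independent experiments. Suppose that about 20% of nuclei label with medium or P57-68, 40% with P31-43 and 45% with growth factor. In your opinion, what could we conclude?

Your dose works out at roughly 45 µM for a peptide of about 1.5 kDa, and the comparison peptide is at nearly the same molarity. Even 2 ml of medium would contain around 90 nmol, or some hundred billion molecules per cell at ordinary seeding densities. Uptake is unlikely to exhaust that, and these proline-rich sequences resist digestion fairly well. Any loss would tend to weaken the response anyway.

Endotoxin deserves a thought, because peptide purity and mass spectrometry don't exclude it. Contamination of one part in 100,000 by mass would give about 0.7 ng/ml, enough to stimulate a monocyte. However, your filters have a cut-off of about 20 kDa, which passes the peptide while retaining the much larger aggregates that endotoxin forms in water. Synthetic peptides also have no bacterial production step, CaCo-2 cells respond weakly to endotoxin, and 0.1% serum supplies little of the accessory protein that aids its recognition. A contaminant would have to survive filtration, occur selectively in P31-43 and drive these insensitive cells almost as strongly as growth factor. That is very unlikely.

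I also considered the timing. A one-hour pulse is short against an S phase of roughly eight to ten hours, so it measures the fraction of cells currently replicating. Slower replication could raise that fraction without increasing entry, but S phase would have to roughly double in length. Nothing here suggests that, whereas 24 hours is a reasonable interval for starved cells to return to cycle, as your growth factor control supports.

You can conclude that P31-43 roughly doubles the S-phase fraction in serum-starved CaCo-2 cells, consistent with promoting entry, while P57-68 has no detectable effect. The 20-point rise is about 80% of that produced by growth factor. It doesn't yet establish signalling through the same receptor or completed cell division.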